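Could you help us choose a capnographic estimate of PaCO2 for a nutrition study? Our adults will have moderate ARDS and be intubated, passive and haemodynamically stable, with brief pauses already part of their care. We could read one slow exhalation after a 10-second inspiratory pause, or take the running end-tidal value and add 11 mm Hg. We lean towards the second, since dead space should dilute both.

Tolerance of the pause would be most people's concern, but your patients already manage pauses.

Your preference assumes that a shortfall seen in continuous operation survives an interruption. If it partly reflects slow processes, waiting can shrink it, along with its variation between subjects. Adding a constant only moves the mean.

In these lungs, waiting probably lets gas mix and poorly emptying regions contribute. Adding 11 would leave errors with an SD approaching 6 mm Hg, and could miss high values.

Take the first option. The gap isn't fixed dilution, and the pause with a slow exhalation closes it on average. Set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, hold at end-inspiration for 10 seconds, read the end of the first 4-second exhalation, and restore the settings. Expect 1–2 mm Hg above arterial, with an SD near 3. Evidence is limited, so verify this against blood drawn just beforehand.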